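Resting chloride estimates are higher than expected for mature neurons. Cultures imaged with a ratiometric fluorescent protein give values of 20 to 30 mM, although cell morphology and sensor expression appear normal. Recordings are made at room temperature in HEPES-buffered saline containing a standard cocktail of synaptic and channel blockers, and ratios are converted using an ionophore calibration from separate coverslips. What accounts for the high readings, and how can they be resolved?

The likeliest cause is the recording conditions, followed by calibration error.

1. Room temperature slows KCC2, and bicarbonate-free saline can acidify cells, which YFP-based sensors report as extra chloride. Reimage the same cells at 34 to 36 °C, then in bicarbonate saline, checking pH with SNARF.
2. Calibration may be mismatched or incompletely equilibrated. Calibrate the recorded cells with nigericin and tributyltin in high potassium, matching temperature and resting intracellular pH.
3. The cocktail may impair extrusion. Check for furosemide, DIDS or cesium, and compare readings without it. Chloride channel blockers may also depolarize cells, driving influx through unblocked routes. If the cocktail raises readings, check membrane potential and reapply it in low external chloride, where influx should disappear.

The quickest discriminator is the pH measurement, since a few tenths of a unit can explain the excess. If readings remain high, measure the GABA reversal potential by gramicidin perforated patch. Agreement would indicate truly elevated chloride, making low KCC2 expression the next suspect.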